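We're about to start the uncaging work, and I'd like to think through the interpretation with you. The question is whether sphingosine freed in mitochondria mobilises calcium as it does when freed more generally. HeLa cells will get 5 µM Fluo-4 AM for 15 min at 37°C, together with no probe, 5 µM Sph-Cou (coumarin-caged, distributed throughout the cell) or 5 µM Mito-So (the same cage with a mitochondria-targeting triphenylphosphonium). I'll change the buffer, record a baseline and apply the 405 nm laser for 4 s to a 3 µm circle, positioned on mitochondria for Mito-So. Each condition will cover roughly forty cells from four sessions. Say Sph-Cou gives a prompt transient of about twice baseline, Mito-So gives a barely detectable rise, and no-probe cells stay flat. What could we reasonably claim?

My first thought is whether the two flashes deliver comparable amounts of sphingosine, since equal bath concentrations need not give equal loading. To explain a nearly absent response, Mito-So would probably need to deliver severalfold less within the spot, or fall below a response threshold. However, triphenylphosphonium drives accumulation in polarised mitochondria and favours retention through the buffer change, and the laser is aimed at that concentrated pool. The shared cage should also photolyse similarly. A large shortfall therefore seems unlikely, and coumarin fluorescence in the spot before the flash gives a convenient, approximate check.

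Next I wonder what else the targeting group does. Lipophilic cations can depolarise mitochondria, but suppressing the signal would require substantially depleted calcium stores or unresponsive cells. That seems unlikely after this brief loading if baselines and morphology are normal, and reduced mitochondrial calcium uptake could even enlarge a cytosolic transient. A histamine response at the end would confirm that the cells remain competent.

Then I consider the dye and the light. Fluo-4 buffers calcium, its loading releases ester byproducts, and the solvent and buffer change can disturb cells, but these are shared across conditions and Sph-Cou still responds. Flat no-probe traces exclude the laser alone. They do not exclude coumarin photochemistry, but Mito-So carries the same chromophore and barely responds, which argues against a general cage artefact.

I would claim that, under these conditions, sphingosine uncaged in mitochondria produces little or no prompt cytosolic calcium rise, whereas untargeted uncaging produces a clear transient. That reasonably supports the conclusion that the site of release matters. I would show the probe localisation and spot fluorescence alongside the traces. I would not extend the claim to calcium inside mitochondria, which this readout does not resolve, or name the store that Sph-Cou mobilises.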